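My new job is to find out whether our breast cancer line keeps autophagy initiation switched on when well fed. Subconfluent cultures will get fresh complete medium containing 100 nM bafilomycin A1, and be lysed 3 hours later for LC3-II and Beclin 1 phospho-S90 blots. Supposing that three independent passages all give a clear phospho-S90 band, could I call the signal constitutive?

Exhausted nutrients are the obvious objection, but sparse cells in fresh medium won't run short in 3 hours. What bothers me more is that I'd be describing a resting state using only samples exposed to an assay reagent. Living material can react to being probed, and replicates then repeat the reaction faithfully. Plant microscopists face this with MitoTracker Red, which can make mitochondria look elongated in every stained sample, possibly by altering their membrane voltage.

My equivalent of the dye is bafilomycin, and I could end up crediting the tumour cells with a signal that I had induced.

This particular drug is known to raise phospho-S90 in fed cancer cells at 100 nM for 3 hours. N-acetylcysteine prevents the rise, so reactive oxygen species are probably involved. The band alone would therefore not establish constitutive signalling. I'll add vehicle-only dishes, with starved ones as a positive control, and calculate phospho-S90 over total Beclin 1. Any claim about the resting state will come from the fed, drug-free lanes.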